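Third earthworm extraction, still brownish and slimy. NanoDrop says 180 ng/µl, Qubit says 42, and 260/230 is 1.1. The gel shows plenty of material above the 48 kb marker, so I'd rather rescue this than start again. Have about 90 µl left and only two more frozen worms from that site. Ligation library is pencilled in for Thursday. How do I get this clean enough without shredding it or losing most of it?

I'd do a high-salt CTAB and chloroform cleanup, since this looks like mucus polysaccharide and pigment, which often follow DNA onto beads. Trust the Qubit: you have about 3.8 µg and need roughly 1 µg, so try half first.

1. Dilute to 200 µl with TE. Add 2 µl of 10 mg/ml RNase A for 15 minutes at 37 °C, as RNA may be inflating the NanoDrop reading.
2. Add 40 µl of 5 M NaCl, then 30 µl of 10% CTAB, and hold at 55 °C for 15 minutes. Salt goes first because CTAB otherwise precipitates DNA.
3. Extract twice with equal volumes of chloroform:isoamyl alcohol (24:1), inverting gently, spinning and leaving the interface behind. Use wide-bore tips.
4. Add glycogen and 0.7 volumes of isopropanol, spin at 12,000 g for 20 minutes, and wash twice with 70% ethanol.
5. Dry briefly and dissolve overnight in 50 µl of 10 mM Tris, pH 8.

Aim for colourless DNA, a 260/230 near 2 and NanoDrop within about 1.5 times Qubit. If it's clean but scarce, process the rest and pool. If it's still brown, put the other half through a Genomic-tip 20/G. Only then use another worm, taking body wall with the gut and mucus removed.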